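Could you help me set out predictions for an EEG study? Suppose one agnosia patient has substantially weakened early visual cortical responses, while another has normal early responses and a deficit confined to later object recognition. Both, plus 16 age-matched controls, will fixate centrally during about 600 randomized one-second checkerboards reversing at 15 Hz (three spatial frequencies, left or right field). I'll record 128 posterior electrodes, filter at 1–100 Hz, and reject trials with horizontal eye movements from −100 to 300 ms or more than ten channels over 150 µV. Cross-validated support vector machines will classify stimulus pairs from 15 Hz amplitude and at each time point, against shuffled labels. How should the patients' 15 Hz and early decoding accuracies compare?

Let's draw what the classifier sees: the difference between two scalp patterns, relative to trial-to-trial noise. Both the 15 Hz response and the first evoked deflections come largely from early visual cortex, and checkerboards need no object recognition. If we substantially shrink those responses while background EEG stays similar, the patterns become harder to separate. A deficit confined to later recognition should leave them alone.

Could a ceiling hide that difference? Left versus right is an easy distinction, and with about 100 trials per condition before rejection, even a weakened response may decode well, especially if we average trials. But to hide the deficit altogether, all pairs would have to be near ceiling. That is unlikely for spatial frequencies within one hemifield, where the patterns differ more subtly, so we should report those pairs separately.

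Could the eyes supply a substitute signal? We screen only through 300 ms, so later glances towards the stimulus could contribute to late decoding and disturb the steady-state response. However, the early window is protected, and eye movements carry mostly low-frequency power without locking to 15 Hz. They are unlikely to restore a substantially weakened response to normal, although we should be cautious about late left-versus-right decoding.

So we predict that the patient with weakened early responses will have lower accuracy both from 15 Hz amplitude and at early time points, roughly 70–150 ms after onset, probably falling below the control range and perhaps rising above chance later. Accuracy need not fall to the shuffled-label level of about 50%, particularly for opposite-field pairs. The patient with the later recognition deficit should fall within the control range on both measures, with a normal onset of decoding. We expect the clearest separation between the patients on spatial-frequency pairs that controls decode well but below ceiling.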